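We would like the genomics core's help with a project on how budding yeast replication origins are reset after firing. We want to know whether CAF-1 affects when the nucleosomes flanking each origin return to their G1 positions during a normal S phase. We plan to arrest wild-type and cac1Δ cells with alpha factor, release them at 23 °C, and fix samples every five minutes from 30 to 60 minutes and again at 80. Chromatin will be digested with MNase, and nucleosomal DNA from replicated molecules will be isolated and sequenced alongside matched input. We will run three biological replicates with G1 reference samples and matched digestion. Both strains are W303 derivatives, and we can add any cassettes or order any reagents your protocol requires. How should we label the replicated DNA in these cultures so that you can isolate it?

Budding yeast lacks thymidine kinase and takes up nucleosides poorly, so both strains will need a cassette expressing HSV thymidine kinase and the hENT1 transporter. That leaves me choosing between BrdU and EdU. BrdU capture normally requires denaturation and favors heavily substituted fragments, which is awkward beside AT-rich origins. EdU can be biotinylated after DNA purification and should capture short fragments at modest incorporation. But would both strains still have a normal S phase with it? EdU can provoke a damage response, and cac1Δ cells already package new DNA poorly and are sensitive to damage. A dose that wild type tolerates could activate the checkpoint and slow the mutant, which would look just like delayed resetting. Matched input would share that artifact, and I cannot assume BrdU is harmless either.

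I would therefore skip the cassettes and label both strains by density, which leaves DNA chemistry unchanged. Grow them in ¹³C glucose and ¹⁵N ammonium sulphate until uniformly heavy, choosing glucose that is also deuterated because short fragments form broad bands and need a larger mass difference. Arrest in heavy medium, shift to light medium while still in alpha factor, then release at 23 °C and sample as planned. After MNase digestion, we will separate replicated hybrid DNA from fully heavy DNA on CsCl gradients. Enrichment may be lower than with biotin capture, so we will confirm that early hybrid reads peak at origins in both strains.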